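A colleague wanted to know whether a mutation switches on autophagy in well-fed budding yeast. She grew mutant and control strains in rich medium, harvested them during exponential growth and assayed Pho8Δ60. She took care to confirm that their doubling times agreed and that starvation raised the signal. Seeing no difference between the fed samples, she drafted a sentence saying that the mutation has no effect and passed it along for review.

Repeat the comparison after four and eight hours in 200 mM hydroxyurea before keeping that sentence. Dividing cells share their activated Pho8Δ60 with their daughters, so a fast culture retains only about two hours' worth. Modest but real autophagy can then disappear into background. Her controls do not exclude this: equal doubling times still compress the difference, and starved cells retain their signal because they barely divide.

She should split at least three log-phase cultures per strain at OD600 0.3, sample them, and add one volume of fresh 2 M hydroxyurea in medium to nine of culture, keeping untreated portions alongside. Synthetic medium is worth including because growth is slower. Induction appears as rising protein-normalized activity in the arrested mutant against a steady wild type. She should verify that growth slows and that Sch9 Thr737 remains phosphorylated, showing active TORC1. A rise in wild type would point to drug stress.

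Support for this approach comes from a single Atg13 allele. Even so, a negative after arrest would carry more weight than her present result, which is inconclusive.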